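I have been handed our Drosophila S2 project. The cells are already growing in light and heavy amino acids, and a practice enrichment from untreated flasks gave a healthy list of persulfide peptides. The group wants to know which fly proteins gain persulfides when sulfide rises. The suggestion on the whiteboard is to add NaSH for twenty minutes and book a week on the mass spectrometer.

That practice list says nothing about induction. Sulfide cannot directly modify reduced thiols, and twenty minutes might raise almost no sites, even where polysulfide or hours of slow-release donor would raise most. Reports are mixed, though: salts can increase total persulfidation in some cells over 1 to 24 hours, and the reason for the difference is untested. Before booking, I will pilot vehicle, NaSH and Na₂S₄ in our cells, normalizing to unenriched input. If only Na₂S₄ shifts, I will explore sulfide doses and durations. If neither does, I will troubleshoot the assay.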